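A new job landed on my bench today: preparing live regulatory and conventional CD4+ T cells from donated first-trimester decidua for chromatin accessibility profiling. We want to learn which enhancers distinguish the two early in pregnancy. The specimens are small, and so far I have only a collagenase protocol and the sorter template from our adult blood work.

Reusing the template would mean calling Tregs CD25-high CD127-low. In term decidua that misses Tregs carrying CD127, and my samples could have the same problem. The alternative has thin support, labs disagree about it, and early pregnancy needs its own validation.

My candidate Treg gate will therefore be CD25-high CD26-low, with CD127 merely recorded. Below it I will leave a gap and collect all CD25-low/intermediate cells as conventional. PD-1-high cells stay in, since those lacking FOXP3 are probably ordinary effectors. Without them, enhancers opened by activation could look peculiar to Tregs.

First I will surface-stain spare digest from several donors, fix it, and add FOXP3 and Helios antibodies. For each Treg gate, I want the share of gated cells that are double-positive (purity) and the share of all double-positive CD4+ cells captured (recovery). I will adopt CD26 only if the two together favour it, then restain samples of both sorted fractions. The old template remains right for blood.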